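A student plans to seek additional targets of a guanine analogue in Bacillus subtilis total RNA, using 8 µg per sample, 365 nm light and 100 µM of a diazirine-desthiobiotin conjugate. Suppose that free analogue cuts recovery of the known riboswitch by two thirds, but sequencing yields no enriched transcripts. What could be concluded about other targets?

Model answer: Binding is being measured with a label attached, and labels can give their carriers new interactions. Similarly, swapping the dyes on two peptides can change their apparent mixing in fibers, probably by disturbing each differently.

Here the tag or linker probably binds RNA weakly, and crosslinking preserves those encounters. The added background reduces enrichment, so real targets could be declared absent.

Nothing can therefore be excluded. Preinstalled desthiobiotin can conceal even a known target while the probe passes competition. The student should crosslink with a small alkyne probe, then click on desthiobiotin azide, despite losing about half the material. Triplicates should be tested against a matched ligand-free probe, looking for the known riboswitch before interpreting other absences.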